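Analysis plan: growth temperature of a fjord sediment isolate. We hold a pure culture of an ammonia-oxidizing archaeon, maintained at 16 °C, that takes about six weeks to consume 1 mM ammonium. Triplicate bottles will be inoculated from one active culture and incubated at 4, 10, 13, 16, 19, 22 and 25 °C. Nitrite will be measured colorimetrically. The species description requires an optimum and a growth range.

Before assigning an optimum, we will carry the initially fastest temperature, its neighbors and the 16 °C control through at least three passages. Every transfer will use a 20% inoculum taken at 600–700 µM nitrite. A cold-adapted oxidizer can start fastest at a temperature it cannot sustain, and may still be slowing after the second passage, so neither one batch nor one subculture is sufficient.

For each bottle, we will record day-zero nitrite, final nitrite and the slope of ln(nitrite) against time during exponential increase. Slopes will be plotted by passage. A temperature will be excluded if its rate or final nitrite keeps declining relative to the control, and ambiguous trends will trigger further transfers.

The optimum will be the fastest temperature that remains stable. Short-lived activity will be listed separately from the growth range. Evidence for this delayed decline is limited to one strain, so our first-batch optimum will stand if rates hold.

We will reserve at least a year for the coldest bottles. Small nitrite gains will be checked against uninoculated medium and evaporation, and growth at either extreme will require cell counts.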